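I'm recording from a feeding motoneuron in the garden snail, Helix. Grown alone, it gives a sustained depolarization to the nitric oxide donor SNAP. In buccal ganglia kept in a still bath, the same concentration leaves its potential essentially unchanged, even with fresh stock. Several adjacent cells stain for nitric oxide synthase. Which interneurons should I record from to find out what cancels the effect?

Hold off on the interneurons. Those adjacent cells may already supply enough nitric oxide to saturate the response, leaving no extra effect to cancel. Pretreat some ganglia with 1 mM L-NAME and 100 µM 7-nitroindazole for one to two hours, and others with vehicle for just as long. Then apply your usual SNAP concentration, which bypasses the blocked enzyme. Compare the groups' changes in potential between spikes at a fixed time. A depolarization restored toward the culture level supports saturation. If none returns despite effective inhibition, circuit explanations become worth pursuing.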